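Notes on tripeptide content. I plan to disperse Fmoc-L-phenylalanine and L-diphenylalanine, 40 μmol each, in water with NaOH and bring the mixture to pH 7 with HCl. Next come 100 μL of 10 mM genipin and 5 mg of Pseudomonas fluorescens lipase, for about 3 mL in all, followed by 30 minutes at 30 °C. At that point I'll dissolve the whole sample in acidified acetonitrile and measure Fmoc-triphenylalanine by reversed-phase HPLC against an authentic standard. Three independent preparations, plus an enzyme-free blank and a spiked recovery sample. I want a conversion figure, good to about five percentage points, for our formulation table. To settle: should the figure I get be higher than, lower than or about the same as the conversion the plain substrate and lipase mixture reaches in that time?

Let's follow the diphenylalanine, since its free amine is what both the lipase and genipin need. We start with 40 μmol, against just 1 μmol of genipin, or about 0.33 mM. If every genipin captured one amine, we would lose 2.5% of the dipeptide, and at two amines each we would lose 5%. Those figures assume complete reaction, whereas genipin usually takes hours at neutral pH and this temperature. In 30 minutes we would expect a loss of roughly a percentage point or less.

Could that small amount disable the lipase instead? The enzyme is much scarcer than the substrate, so we should check. However, its lysines are mostly protonated at pH 7 and compete with a large excess of dipeptide amine, and its catalytic nucleophile is a serine. We would need substantial inactivation early in the incubation, which slow, sparse surface modification is unlikely to deliver.

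Next we follow the product. Fmoc-triphenylalanine has a capped amine and no reactive side chains, so genipin cannot tie it into an adduct. It does assemble into fibres, which would be left behind if we sampled only the liquid, but we dissolve the whole preparation. Acidified acetonitrile also stops the enzyme and largely shuts down the genipin reaction. Provided the gel fully dissolves, the spike and blank cover losses and interfering peaks at the HPLC.

We should therefore get about the same conversion as the plain mixture, with any slight decrease well inside five percentage points. We can divide the μmol of tripeptide by 40 and enter that as the 30-minute conversion.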